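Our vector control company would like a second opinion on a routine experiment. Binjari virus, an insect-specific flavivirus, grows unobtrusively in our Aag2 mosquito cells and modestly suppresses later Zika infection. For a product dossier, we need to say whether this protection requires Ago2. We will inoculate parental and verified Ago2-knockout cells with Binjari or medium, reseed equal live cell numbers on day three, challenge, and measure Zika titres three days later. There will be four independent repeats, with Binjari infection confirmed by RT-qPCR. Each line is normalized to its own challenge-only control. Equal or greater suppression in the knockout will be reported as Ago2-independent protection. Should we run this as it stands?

The design handles several obvious problems. Normalizing each line to its own control allows for different baseline Zika growth, the knockout is verified, and RT-qPCR excludes failed inoculation. Reseeding equal live cell numbers corrects for any losses during the first three days.

It does not correct for what happens during the next three. Binjari is unobtrusive in cells with working RNA interference, but that mildness may itself depend on Ago2, which is central to antiviral defence in mosquito cells. Without it, Binjari could replicate to much higher levels and slow growth or become cytopathic. Cells that count as alive on day three could be failing by day five, just when they should be producing Zika.

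Such damage would lower Zika titres specifically in knockout cultures carrying Binjari. Their controls, which receive only the challenge, would escape it, so normalization would preserve the artefact. Equal or greater suppression could then appear even if protection in parental cells depended entirely on Ago2. Confirming the presence of Binjari RNA would not distinguish these explanations. The damage is not certain, but it is a substantial risk and would produce exactly the result destined for the dossier.

The experiment should run with one addition: viable cell counts through to the day of harvest in both lines, covering the challenged wells and parallel wells given only Binjari or medium. If knockout cells carrying Binjari stay as numerous and healthy as their controls, retained suppression supports protection without Ago2. If they decline, the comparison should be reported as inconclusive, since dividing titres by surviving cells would not correct for sick ones.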